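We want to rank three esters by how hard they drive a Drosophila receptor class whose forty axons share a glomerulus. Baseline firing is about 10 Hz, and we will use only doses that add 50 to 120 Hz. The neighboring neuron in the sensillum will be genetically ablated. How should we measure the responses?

Confusing spikes from neighboring cells would be the usual worry, but the ablation takes care of that. Your plan does involve many similar inputs meeting at one site, where a few individual recordings can miss a response that terminal imaging finds, probably by pooling axons. For that to happen, each cell's increment must be small enough to hide in its spontaneous firing.

Yours are far larger. With Poisson firing and a half-second window, baseline noise is about 4.5 Hz, and your weakest response is eleven times that.

Use ordinary single-sensillum recordings from about ten neurons across several flies. Randomize the order of the esters, count spikes in a fixed window, subtract the solvent response, and rank the mean increases at matched doses.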